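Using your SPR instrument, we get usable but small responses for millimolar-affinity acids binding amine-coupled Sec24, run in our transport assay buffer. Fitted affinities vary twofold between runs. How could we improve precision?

The likeliest cause is a mismatch between samples and running buffer, which can rival binding signals at millimolar concentrations. Twofold variation is common here, but I would try these in order.

1. Match the solutions. Neutralize the acid stocks, dilute in the actual running buffer, check the top concentration's pH, and apply solvent correction if using DMSO. Transport buffers often contain sorbitol, which magnifies bulk errors. Try 50 mM HEPES, 150 mM NaCl and 0.005% Tween 20 at your usual pH.

2. Keep acetate out of the running buffer and samples. Transport buffers usually contain over 100 mM, and it binds the arginines that recognize carboxylates in Sec24's B site. If your acids bind there, competition could shrink responses and make saturation harder to reach. How much is uncertain, so compare one compound in chloride and acetate at equal ionic strength.

3. Constrain the fit. Without saturation, affinity and Rmax trade off. Fit steady-state responses from eight duplicate concentrations, ideally reaching five times Kd. Otherwise, fix Rmax from a saturating control peptide, scaled by molecular weight.

4. Track surface activity. Inject that peptide every ten cycles and normalize to it. If it fades, run at 10 to 15°C or capture biotinylated Sec24, which also avoids acidic coupling conditions.

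Your existing runs may tell you which matters. Variable reference channel responses suggest mismatch, affinities that converge with Rmax fixed implicate fitting, and shrinking replicates indicate decay.

Subtract both reference and blank injections, ideally using a binding-site mutant as the reference surface. If scatter persists, rank compounds against a standard in each run, or measure displacement of a fluorescent peptide in solution.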